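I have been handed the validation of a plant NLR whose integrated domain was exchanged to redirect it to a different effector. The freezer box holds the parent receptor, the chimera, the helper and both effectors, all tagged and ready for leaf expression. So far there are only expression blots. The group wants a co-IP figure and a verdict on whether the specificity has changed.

I could wrongly declare failure if I treated a surviving old-effector band as recognition. That effector might hold on to the unchanged parts of the receptor without activating it. So my first job is cloning a version with the integrated domain removed, to run beside parent and chimera against both effectors on the very first blot. My verdict will come from cell death with the helper, checked against no-effector and no-helper patches. If only the new effector activates the chimera, the switch worked. An old band that survives the deletion points to association elsewhere.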